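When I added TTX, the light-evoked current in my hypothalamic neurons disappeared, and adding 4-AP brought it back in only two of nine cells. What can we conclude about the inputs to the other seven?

Those seven cells receive light-driven input that depends on action potentials, but you can't say whether it is direct. Polysynaptic input is a reasonable explanation, though failed rescue is much weaker evidence than successful rescue. I'd report two of nine as having evidence of monosynaptic input and seven as unresolved.

There are three main possibilities:

1. The input is polysynaptic. TTX silences the intervening neuron, and 4-AP can't restore its firing. Long, variable latencies before TTX would support this.

2. The input is direct, but the terminals weren't depolarized enough. Without spikes, ChR2 has to open the terminal calcium channels through its own depolarization, so weak expression or illumination can give a false negative. This is especially plausible if the two rescued cells had the largest starting currents.

3. The rescue conditions were marginal, or the recording ran down. Check the time in 4-AP, access resistance and whether spontaneous events persisted.

The quickest check is in your existing traces. Compare onset latency, jitter and failures before TTX between the seven and the two. A latency of a few milliseconds, jitter well under a millisecond and few failures favor a direct connection, although none proves it.

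Next time, use 1 µM TTX with 100 µM 4-AP and allow about ten minutes for wash-in. Center the light over the recorded cell, flash every 20 to 30 seconds, and try higher power and 5 to 10 ms pulses. If nothing returns, raise 4-AP to 0.5 to 1 mM before calling it negative. Average 10 to 20 sweeps and widen the analysis window, because rescued currents are often smaller, later and slower.

If the currents are inhibitory, you can also apply NBQX and AP5 without TTX. An IPSC that survives is probably direct, whereas one that disappears probably depends on a glutamatergic relay.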